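Dark clumps in a virus-infected bacterial culture are easily misread as biofilm. Yet mutants that cannot make biofilm matrix also clump, so counting every dark object hides their defect.

Pollen counters are similarly misled by small stained blobs, probably expelled cytoplasm, which software adds to the living grains, raising apparent viability. In both cases, the rule for recognising an object also admits something unrelated.

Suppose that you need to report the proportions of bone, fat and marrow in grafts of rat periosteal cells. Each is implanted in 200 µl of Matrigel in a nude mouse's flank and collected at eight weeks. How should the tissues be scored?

Clear vacuoles, probably residual gel, can pass for adipocytes just as clumps pass for biofilm and blobs for grains. Inflammatory infiltrate can likewise pass for marrow. Scoring by appearance risks overstating both tissues. Size filters help in the other two cases, but here you must establish what each structure contains.

1. Divide grafts at harvest into fresh, frozen and paraffin portions.
2. Stain for perilipin, and use Oil Red O on frozen sections only. Include identically processed fat.
3. Score adipocytes by perilipin-positive rims, supported by lipid staining. Record double negatives as non-adipocytic spaces.
4. Examine cavities beside native marrow for blood precursors, megakaryocytes and sinusoids.
5. Test fresh cells by flow cytometry for lineage-negative, Sca-1-positive, c-Kit-positive progenitors, and call cavities marrow-like when both kinds of evidence agree.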